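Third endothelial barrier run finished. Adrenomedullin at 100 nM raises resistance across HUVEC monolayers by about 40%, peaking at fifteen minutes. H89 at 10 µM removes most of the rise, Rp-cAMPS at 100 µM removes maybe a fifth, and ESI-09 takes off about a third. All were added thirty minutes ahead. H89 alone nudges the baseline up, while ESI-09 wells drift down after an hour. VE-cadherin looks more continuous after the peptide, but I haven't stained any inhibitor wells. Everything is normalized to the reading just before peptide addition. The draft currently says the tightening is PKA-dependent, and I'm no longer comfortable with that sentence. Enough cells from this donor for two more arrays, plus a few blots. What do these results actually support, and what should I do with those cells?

Your results support an H89-sensitive rise in resistance, but leave PKA dependence unresolved. I'd write, "Adrenomedullin increased resistance by about 40%, an effect strongly attenuated by H89 and modestly reduced by Rp-cAMPS and ESI-09."

H89 also inhibits ROCK, which could tighten the baseline and leave less room to rise. Rp-cAMPS may underestimate PKA's role, because it enters cells poorly and, unlike H89, competes with the cAMP your peptide generates. The ESI-09 drift could reflect toxicity or loss of basal Epac activity. Replot raw resistance first, since your normalization hides baseline shifts.

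Do the blots next, probing phospho-VASP Ser157 and phospho-MYPT1 Thr853 with each PKA inhibitor, before and ten minutes after peptide. Include Rp-8-Br-cAMPS at 250 to 500 µM for an hour. Test the Rp compounds against 100, 30 and 10 nM peptide, since blocking VASP phosphorylation only at lower doses would suggest they're being outcompeted. If H89 alone lowers phospho-MYPT1, suspect ROCK.

On the first array, run vehicle, H89, whichever Rp compound blocks VASP phosphorylation, and 10 µM Y-27632, each with and without peptide. For vehicle and Rp, add a lower peptide dose that still gives a clear response, and report both doses. Tightening that survives verified PKA blockade is largely PKA-independent, whereas its loss supports your original sentence at that dose. Y-27632 mimicking H89 would point to ROCK.

Use the second to repeat the decisive comparison and add 1 µM 8-pCPT-2'-O-Me-cAMP-AM, testing whether Epac activation is sufficient. Seed any leftovers on coverslips for VE-cadherin staining with inhibitors at fifteen minutes, and confirm the conclusion in another donor.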